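## Nasal organoids can grow well and barely beat

Swab-derived human nasal organoids in Matrigel mostly stay solid during expansion, or form only a small, late lumen. Lung organoids in the same medium stay hollow. Nasal organoids that stay solid develop barely any visible motile cilia.

Copying a lung protocol, with a direct switch from expansion to differentiation medium, therefore risks spending weeks on cultures with little beating to measure. Any experiment that needs cilia in 3D nasal organoids is at risk. The warning sign is a healthy-looking culture of solid spheres on the day you plan to switch.

One possible explanation is that cilia need a lumen, since the surface that bears them normally faces inward in Matrigel. Alternatively, solid organoids could simply be less mature, with lumens and cilia both following from maturation.

## Give four days in basal medium first

This sequence gives dense, beating cilia in essentially every organoid. It is workable, but not known to be better than a direct switch.

1. Expand the organoids for ten days after passage.
2. To enlarge the lumens, give four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Add no growth factors or inhibitors.
3. Switch to PneumaCult-ALI medium plus 10 µM DAPT for 6–10 days.

Refresh the medium every other day throughout steps 2 and 3.

## Which cultures this covers

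The sequence works across several nasal lines from healthy donors. For patient samples, other upper-airway sites, other species or other expansion media, do not assume that a direct switch is safe. Watch for solid growth and run the comparison below.

Nasal cells seeded as Transwell monolayers develop abundant beating cilia after a direct switch, so they do not need the basal-medium step.

## Compare both routes in your own lines

Results differ between labs, so check this before committing a large experiment. Split one passage of each line between a direct switch and the four-day pretreatment, with a few wells of each. On days 10 and 14 after leaving expansion medium, count the fractions of all organoids that are hollow and that beat, rather than picking the best ones.

Keep the four days in basal medium if they clearly give more beating organoids, and drop them if the direct switch does as well.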